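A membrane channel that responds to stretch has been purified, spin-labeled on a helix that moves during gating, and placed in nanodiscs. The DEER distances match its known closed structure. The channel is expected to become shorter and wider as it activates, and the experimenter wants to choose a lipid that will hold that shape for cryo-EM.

A frozen sample reports a mixture, P = (1 − f)Q + fE, where Q and E are the closed and expanded distance distributions and f is the expanded fraction. Both thinning and tension can raise f.

In a liposome, the area relaxes, so short lipids give a thin membrane. In a disc, the scaffold fixes the available area A, and N lipids per leaflet must each cover A/N. If few are retained, they spread, thin and pull on the protein. Bulk thickness can therefore predict the wrong conformation.

Try long, saturated DSPC, assembled at room temperature, far below its 55 °C melting point, and remove detergent at 4 °C. It favors expanded E. coli MscL, which stays closed in thinner DMPC or DOPC. The packing explanation is unproven and other channels may differ, so prepare a DOPC control.

As f rises, P departs from Q. Normalize both to sum to one, then calculate the overlap Σ√(PQ) and the distance Σ|F_P − F_Q|Δr, with F the cumulative distribution and Δr the bin width. Image preparations with reproducibly less overlap and more distance than the control.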